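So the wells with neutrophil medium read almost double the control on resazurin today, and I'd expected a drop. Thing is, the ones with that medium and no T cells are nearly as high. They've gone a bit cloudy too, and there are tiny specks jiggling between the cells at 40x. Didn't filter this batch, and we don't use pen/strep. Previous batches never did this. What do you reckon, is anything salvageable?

That's almost certainly bacterial contamination of this batch of conditioned medium. Bacteria reduce resazurin very well, which explains the high signal without T cells, and the cloudiness and specks fit. Debris can jiggle by Brownian motion too, but it wouldn't readily explain all three.

The conditioned medium wells aren't salvageable. Subtracting the background won't help, because bacteria also consume nutrients and affect the T cells directly. Filtering or adding antibiotics now would leave endotoxin and other bacterial products behind. Your earlier batches and unexposed T cell stocks should be fine, but I'd repeat the whole plate.

Here is what I'd do today:

- Photograph the wells for your records, then disinfect and discard the plate without opening it near other cultures. Clean the hood and incubator shelf, and check neighboring plates.
- Keep a little of the batch for testing and bin the rest.
- Incubate samples of the batch, base medium, serum and isolation reagents separately in antibiotic-free medium or broth at 37 degrees for two to three days. Growth only from the batch points to handling during the prep, the likeliest source. Growth from a reagent means replacing that bottle, and if you can't wait, just open fresh ones.

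For the next batch, pellet the neutrophils at 300 g for five minutes, respin the supernatant at about 2,000 g for ten, and pass it through a 0.22 micron low protein binding filter. Treat the control medium identically and freeze single-use aliquots at minus 80. Incubate a small unfiltered sample as your sterility check, because filtering can hide bacteria that grew during conditioning. You can manage without pen/strep, though 100 U/mL and 100 micrograms/mL is a reasonable fallback if this recurs.

On the repeat, keep those wells without T cells, since they caught the problem, and include an old good aliquot if you have one. Look at the plate before adding resazurin, and confirm any suppression by dye dilution or live counts.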